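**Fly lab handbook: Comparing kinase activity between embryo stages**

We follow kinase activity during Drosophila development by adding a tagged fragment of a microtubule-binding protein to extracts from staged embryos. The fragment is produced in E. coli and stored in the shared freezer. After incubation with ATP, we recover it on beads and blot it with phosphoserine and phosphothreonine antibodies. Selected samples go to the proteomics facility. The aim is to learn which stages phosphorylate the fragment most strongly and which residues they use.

The essential rule is to read every blot and site list against unreacted fragment from the same preparation. A fly protein needs no kinase domain to leave E. coli carrying phosphate, because the host has kinases. This can make an inactive extract look active or conceal a real rise.

1. **Reserve one batch for the whole series.** Purification conditions, including phosphatase inhibitors, may affect how much bacterial phosphate survives.
2. **Characterise it before adding extract.** Blot it and request a mass spectrometry search for modified serine, threonine and tyrosine, since all three can be affected. Evidence on how commonly this happens is sparse, so check directly. A batch without signal needs only routine controls.
3. **Inspect every band.** A faster species can be phosphorylated too and cannot be assumed to be a negative reference.
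4. **Reblot after any phosphatase treatment.** Fading supports real phosphate, but genuine signal can also resist treatment, so a baseline is still required. Remove or inhibit the phosphatase so that it cannot undo the assay.
5. **Set up matched controls.** Omit extract, fragment and ATP in turn, and include inactivated extract. Desalt the extracts, because they contain their own ATP.
6. **Quantify the gain.** From unsaturated images, calculate R = phospho-signal / recovered fragment, then report R(complete) − R(no extract). This corrects for recovery and starting phosphate. Count only repeatable gains that require ATP and active extract.
7. **Use gamma-labelled radioactive ATP where possible.** It is the preferred readout because it reveals new labelling even on an already modified fragment.
8. **Submit reacted and unreacted fragment together.** Only sites that emerge or increase can be attributed to the extract, and mutating them should reduce incorporation. Record gaps in coverage as unknown. Sites inherited from the bacteria may have no role in embryos.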